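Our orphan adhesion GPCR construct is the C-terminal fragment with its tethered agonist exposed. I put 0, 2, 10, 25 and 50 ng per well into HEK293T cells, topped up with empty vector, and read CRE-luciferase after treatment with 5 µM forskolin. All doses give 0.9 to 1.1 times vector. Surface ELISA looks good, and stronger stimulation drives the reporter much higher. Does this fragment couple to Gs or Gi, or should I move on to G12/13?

It could still couple to both. At intermediate forskolin, their opposing effects on cyclase can balance at every DNA dose, however much reporter range remains.

Your priority is to rerun those five doses at 0, 5 and 50 µM forskolin, adjusting the concentrations after a dose-response in your HEK293T stock. Divide each reading by vector given the same treatment. Values above one without forskolin and below one at 50 µM would suggest dual coupling. That pattern has limited evidence behind it, so test each side directly.

Coexpress pertussis toxin S1 at 5 µM forskolin, including in vector wells. If the fragment now raises the signal with dose, Gi/o was probably concealing Gs. Then look for suppression emerging in Gαs/olf knockouts relative to their parent line. Should the knockouts barely respond to forskolin, add a C-terminally truncated Gαs that supports cyclase but cannot couple to receptors. Validate both interventions with established constitutive Gs and Gi receptors.

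Finally, seek a falling acceptor/donor ratio in G-protein dissociation BRET. Check whether deleting the first three tethered-agonist residues abolishes activity at comparable surface expression, including with S1 present. G12/13 needs its own assay regardless.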